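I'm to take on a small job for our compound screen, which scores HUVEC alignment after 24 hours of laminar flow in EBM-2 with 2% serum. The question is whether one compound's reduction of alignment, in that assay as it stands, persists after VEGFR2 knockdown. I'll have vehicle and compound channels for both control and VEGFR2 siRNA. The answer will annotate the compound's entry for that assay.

A rushed write-up could turn normal alignment in my vehicle-treated knockdown cells into "HUVECs don't need VEGFR2." That would be wrong, since the knockdown suppresses alignment and elongation in M199 despite sparing them in EBM-2. If I were judging whether the receptor is dispensable, I would need both media at matched serum and shear.

But my question concerns this compound in the existing EBM-2 assay, and the annotation goes no further. Nothing I could see in M199 would change whether the compound still works on silenced cells in EBM-2. The four planned groups answer that.

I'll use one donor, confirm depletion, and make sure the monolayers stay intact. Then I'll calculate compound minus vehicle for each siRNA and compare those two differences. If the reduction persists, I'll say that it survives knockdown, remembering that some receptor remains. If it shrinks, I'll say by how much. I'm going ahead in EBM-2 alone, with the medium and shear stated in the entry.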